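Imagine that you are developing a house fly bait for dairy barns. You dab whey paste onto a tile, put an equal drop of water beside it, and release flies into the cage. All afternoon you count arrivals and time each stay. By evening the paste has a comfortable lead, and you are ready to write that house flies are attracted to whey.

But what would a blob with no food in it have scored? Flies can visit plain agar and linger there far more than at water, sometimes about as much as at bait. Water may set the bar too low.

So put your paste directly opposite an equal volume of gel, made from agar and water alone, that lasts all afternoon. In other cages, put agar opposite water. That measures the blank's own pull, which you must check because the evidence comes from Drosophila. Analyse each pairing separately, and credit the recipe only if it beats agar.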